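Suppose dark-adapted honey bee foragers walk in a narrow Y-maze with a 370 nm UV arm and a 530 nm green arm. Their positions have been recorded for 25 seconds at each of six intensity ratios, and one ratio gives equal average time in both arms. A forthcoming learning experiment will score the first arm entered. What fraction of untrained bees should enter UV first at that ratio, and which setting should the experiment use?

Let a fraction p enter UV and stay for a mean time dU. The remainder enter green and stay for dG. Ignoring switching, the mean times per bee are

tU = p × dU and tG = (1 − p) × dG.

Setting them equal gives

p = dG/(dU + dG).

Equal time therefore implies even first choices only when stays are equal. Bees tend to remain longer in UV, and if dU = 2dG, then p = 1/3. Balancing time has dimmed UV until it loses the first choice. Because the end of the trial cuts stays short, the balance also depends on duration, with shorter windows favouring green.

For this experiment, fit the UV-first fraction against log intensity ratio and solve for p = 0.5. Confirm in fresh bees that its confidence interval lies within a preset margin. The time index (tU − tG)/(tU + tG) should then equal (dU − dG)/(dU + dG), leaving excess time in UV.

That prediction is untested and the model is approximate, so check first choices and second-by-second occupancy separately.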